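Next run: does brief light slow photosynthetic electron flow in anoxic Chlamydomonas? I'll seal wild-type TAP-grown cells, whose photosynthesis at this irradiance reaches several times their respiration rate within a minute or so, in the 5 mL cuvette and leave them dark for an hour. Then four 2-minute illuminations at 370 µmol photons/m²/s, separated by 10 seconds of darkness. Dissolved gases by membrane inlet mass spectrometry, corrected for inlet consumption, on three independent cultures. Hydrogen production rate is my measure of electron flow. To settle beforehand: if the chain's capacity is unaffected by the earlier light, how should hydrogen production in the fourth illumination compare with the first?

Hydrogen production reports total electron flow only if hydrogenase receives a constant share of the electrons. After an hour of darkness, respiration will have made the sealed suspension anoxic, hydrogenase will be induced, and carbon fixation will be largely inactive. The first illumination should therefore give a burst of hydrogen, because reduced ferredoxin initially has few other outlets.

The same light also makes oxygen, which would be harmless only if respiration removed it about as fast as it appeared. Here photosynthesis reaches several times respiration within about a minute. As a rough estimate, one minute at four times the respiration rate leaves a surplus requiring three minutes of darkness to consume. Ten seconds removes only a small fraction, and the inlet's slow consumption will not close the gap. Oxygen will therefore build up over successive illuminations. It inactivates the algal hydrogenase, largely irreversibly on this timescale, and also draws electrons through flavodiiron proteins and the Mehler reaction. Correcting the signal for inlet consumption does nothing about these effects.

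Carbon fixation adds a second diversion. Its enzymes activate over the first minute or few of light and will remain largely active through ten-second gaps. By the fourth illumination, NADP reduction will be competing strongly for ferredoxin, so hydrogen output could fall substantially even without oxygen, while total electron flow holds steady or rises.

Hydrogen production in the fourth illumination should thus be far below that in the first, probably near zero, even with the chain's capacity unchanged. That decline cannot be read as slowed electron flow. Glucose, glucose oxidase and catalase can keep the suspension anoxic, with the oxygen trace confirming it, but competition from carbon fixation will remain. The comparison needs a measure that does not depend on the electrons' final destination, such as photosystem II yield from chlorophyll fluorescence, allowing for state transitions, or electrochromic shift measurements, with hydrogen recorded as one sink among several.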